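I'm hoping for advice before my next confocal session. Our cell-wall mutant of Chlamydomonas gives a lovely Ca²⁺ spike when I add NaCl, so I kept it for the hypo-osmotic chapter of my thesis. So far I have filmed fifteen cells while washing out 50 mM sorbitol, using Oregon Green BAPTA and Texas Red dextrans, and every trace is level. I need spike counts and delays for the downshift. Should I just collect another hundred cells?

Change to a walled wild type before collecting more. A good salt response does not predict a hypo-osmotic one. Wall mutants can outperform walled cells with NaCl and still show nothing on a downshift that activates upwards of half of walled cells. Your sorbitol washout is also too weak, even for the wild type.

Here is how I would spend the session.

1. Load both strains biolistically with your two dextran dyes, rest them for two hours, and select swimmers. Keeping both lets you check the strain effect, which rests on little evidence and has not been proved to come from the wall itself.
2. Prepare 5 mM HEPES at pH 7.4 with 1 mM KCl and about 300 µM free Ca²⁺. Much higher calcium, such as 10 mM, produces spikes by itself.
3. Acclimate cells for one hour in this buffer plus 100 mM sucrose, and perfuse attached cells at 3 ml/min.
4. Film at 3-5 frames per second as you switch quickly to tenfold-diluted buffer without sucrose, matched for Ca²⁺ and pH. This takes the cells close to pure water.
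5. Compute R = green/red, keeping the independently active flagella separate. Smooth with a second-order, five-frame Savitzky-Golay filter and obtain the baseline R₀ by asymmetric least squares.
6. Mark a spike whenever R/R₀ exceeds 1.03 for two or more successive frames. Keep the threshold this low because typical peaks are only about 6%, and check it on unstimulated recordings.
7. Confirm that EGTA removal of external Ca²⁺, or 10 µM ruthenium red, suppresses the events.

Responders should give a handful of spikes in the first minute, each about two seconds long, starting roughly a quarter of a minute after the switch. Finish flat mutant runs with 120 mM NaCl to verify the dye. If none of n cells responds to the downshift, report a 95% upper bound of about 3/n. Fifteen silent cells cannot exclude one responder in five.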